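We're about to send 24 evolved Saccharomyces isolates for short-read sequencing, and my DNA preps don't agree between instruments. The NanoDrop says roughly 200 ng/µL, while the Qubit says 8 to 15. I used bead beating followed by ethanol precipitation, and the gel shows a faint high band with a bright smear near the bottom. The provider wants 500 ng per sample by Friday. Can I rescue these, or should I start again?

You can probably rescue them. The bright low smear is most likely RNA, which the NanoDrop counts and the Qubit dsDNA assay largely ignores, so trust the Qubit. Yield is the real constraint, since 500 ng takes 33 to 63 µL at your concentrations, before cleanup losses.

1. Start overnight YPD cultures of all 24 today as insurance, and ask whether the provider accepts less, as many library preps need 100 ng or below.
2. Multiply each Qubit reading by the remaining volume. Those with about 750 ng or more are worth cleaning up.
3. Treat two samples with DNase-free RNase A at 100 µg/mL for 30 minutes at 37°C, and run them beside untreated aliquots. If the smear disappears and the high band stays, treat the rest. A persistent smear suggests sheared DNA, so remake those.
4. Clean up with 1× SPRI beads, wash twice with 80% ethanol, and elute in 25 to 30 µL of 10 mM Tris, pH 8. Ethanol precipitation can bring RNA fragments back down.
5. Repeat the Qubit, and look for an A260/280 near 1.8.

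For any that fall short, extract 2 to 5 mL of culture using Zymolyase and a genomic DNA kit with RNase. If you must bead beat, keep it brief, although moderate shearing is fine for short reads.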